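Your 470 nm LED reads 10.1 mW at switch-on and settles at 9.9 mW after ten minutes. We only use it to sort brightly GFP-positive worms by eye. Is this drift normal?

Yes, that's normal. LEDs lose a little output as they warm up, and a 2% drop that levels off within ten minutes is typical.

You won't see that difference by eye, and it won't affect which bright GFP-positive worms you pick. There's no need to wait for it to settle, so just switch on and start sorting.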